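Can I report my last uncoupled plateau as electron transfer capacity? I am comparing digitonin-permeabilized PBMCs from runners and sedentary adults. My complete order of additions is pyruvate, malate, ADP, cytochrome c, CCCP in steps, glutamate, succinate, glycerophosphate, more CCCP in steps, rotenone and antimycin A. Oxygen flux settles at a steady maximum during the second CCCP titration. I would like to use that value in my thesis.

**Best answer:** Yes. Average the steady flux at the optimal CCCP concentration before rotenone, subtract the flux remaining after antimycin A, and divide by the cell concentration.

There is a circumstance in which the last plateau would mislead you. In permeabilized human PBMCs and platelets, adding 0.5 mM octanoylcarnitine during uncoupled respiration on NADH-linked substrates can push flux down, so later readings understate capacity. The evidence is limited to example traces, but it is reason enough to measure capacity without that compound and give fatty acid oxidation its own ADP-stimulated run.

Your additions include no octanoylcarnitine or any other acylcarnitine, so the concern does not apply. You need neither an extra chamber nor a correction.

You have also dealt with the ordinary risk of supplying fuel after uncoupling, which is that the best uncoupler dose can shift. Your second titration covers that. Compare the runners and sedentary adults as planned, and list the substrates in your methods so readers know which respiratory state the value describes.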